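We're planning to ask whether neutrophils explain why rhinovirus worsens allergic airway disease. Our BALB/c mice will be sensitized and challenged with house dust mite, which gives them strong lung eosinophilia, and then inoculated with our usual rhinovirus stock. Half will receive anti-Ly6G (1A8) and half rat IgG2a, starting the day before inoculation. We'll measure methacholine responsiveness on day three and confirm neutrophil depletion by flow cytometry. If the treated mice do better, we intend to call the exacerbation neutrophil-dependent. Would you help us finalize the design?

Make the absolute eosinophil count a main readout. Anti-Ly6G can lower eosinophils as well as neutrophils in eosinophil-rich lungs, and an improvement could then come from losing either cell. Whether this occurs in allergen models is still unsettled, so let your own counts decide the design.

1. Identify both populations without Ly6G. Take eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and neutrophils as CD11b-positive, Siglec-F-negative, Ly6C-intermediate cells. Confirm them on cytospins. A Ly6G-negative gate would hide any eosinophils carrying the marker, and the injected antibody can block your stain.

2. Examine Ly6G on eosinophils from the isotype-treated animals, with a fluorescence-minus-one control to resolve a dim signal.

3. Compare eosinophils per lung between the 1A8 and IgG2a groups, using mice that received both allergen and virus. If numbers are preserved, your intended interpretation is reasonable.

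4. If numbers drop, add anti-CCR3 (clone 6S2-19-4) and a separate rat IgG2b control group. Inject 100 µg intraperitoneally in 200 µL PBS one day before the viral challenge and two days after it.

5. Work out percent loss for each antibody as 100 × (1 − treated count / isotype count). Anti-CCR3 must leave neutrophils intact and remove at least as large a share of eosinophils as 1A8. A weaker depletion that does nothing to airway function would not rule eosinophils out.

6. Compare the methacholine responses. Improvement with 1A8 and none with adequate eosinophil depletion supports a neutrophil contribution. Improvement with both could reflect eosinophil loss alone.

7. If both help, begin by trying 1A8 against its isotype in mice that already lack eosinophils. Take a persisting benefit as support for a separate neutrophil role. If the benefit does not persist, write that anti-Ly6G reduced the exacerbation while lowering both neutrophils and eosinophils.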